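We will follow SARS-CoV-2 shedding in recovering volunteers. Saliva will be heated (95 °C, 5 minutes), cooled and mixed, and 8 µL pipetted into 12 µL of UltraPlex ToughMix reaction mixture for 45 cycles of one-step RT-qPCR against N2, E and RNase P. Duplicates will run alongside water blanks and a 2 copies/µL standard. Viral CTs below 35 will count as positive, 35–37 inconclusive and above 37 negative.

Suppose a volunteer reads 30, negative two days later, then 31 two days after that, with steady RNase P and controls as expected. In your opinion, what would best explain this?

The size of the change is the most useful clue. Each cycle represents about a twofold difference in template, so moving from CT 30 to beyond 37 implies a drop of roughly a hundredfold or more, followed by a rise of at least about sixtyfold. Both positives sit comfortably inside the cutoff, so this is much more than a borderline sample wobbling across a threshold.

Saliva is viscous, and it is natural to wonder whether the middle sample was under-pipetted. However, delivering 6 µL instead of 8 µL would delay the CT by only about 0.4 cycles, and delivering 10 µL would advance it by about 0.3. A sample that should read 30 or 31 would remain clearly positive. Losing six or seven cycles would require delivering around 0.1 µL in both duplicates, and RNase P would then be delayed by a similar amount. Volume error cannot explain this pattern.

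The steady RNase P also argues against a badly diluted specimen or gross inhibition. The standard shows that the run could detect about 16 copies per reaction, assuming the same 8 µL input, and the clean blanks give no reason to attribute the positives to contamination. Having two viral targets in duplicate makes an isolated reaction failure an unconvincing explanation as well.

That leaves a difference in what the saliva contained. During recovery, viral RNA reaches the mouth unevenly as respiratory secretions and infected cell debris are cleared, while the human material supplying RNase P can stay fairly constant. Reinfection is implausible within four days, and the return of RNA does not by itself mean that infectious virus has returned.

The best explanation is intermittent shedding into saliva from the same resolving infection, with viral RNA falling below the assay's cutoff at the middle collection and rising again by the next.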